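A food microbiologist tracing Listeria would naturally assume that isolates lacking the reference strain's PCR marker belong to another lineage. Yet almost identical members of one clone can lack that gene, probably because mobile DNA removes it. Discarding the negatives discards true matches.

Papillomavirus testing has a related weakness. Integration into human DNA is inferred when a short viral target loses signal, which happens only if the disruption touches that target. Viruses broken elsewhere are scored as unintegrated.

Both tests let one small site speak for a varied category, and both miss the members for which that site is unrepresentative.

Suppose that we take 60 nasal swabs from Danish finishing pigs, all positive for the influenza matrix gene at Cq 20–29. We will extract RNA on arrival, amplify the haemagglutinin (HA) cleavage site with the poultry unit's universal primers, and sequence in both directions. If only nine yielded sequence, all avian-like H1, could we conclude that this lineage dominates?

The small sites here are those where the primers bind, and the varied category is swine HA. A blank reaction corresponds to the discarded Listeria isolate or the overlooked integration. Lineages that fit the primers poorly would be undercounted, so nine successes cannot establish dominance. Unlike the Listeria marker, though, HA is essential and will still be there, so better primers can reach it.

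Universal HA primers validated mainly on avian influenza can fail on most European swine swabs, including strong positives, probably through mismatch. Limited evidence puts their yield near one in seven, rising to about three quarters overall once failures are retested with lineage-matched primers.

Rather than trying another degenerate universal pair, align recent regional sequences separately for avian-like H1, human-like H1, pandemic H1 and H3. Design one pair for each, spanning 180–230 bases across the cleavage site, with closely matched 3′ ends. Pool them at 0.2 µM per primer, and retest the 51 blanks before ranking the lineages.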